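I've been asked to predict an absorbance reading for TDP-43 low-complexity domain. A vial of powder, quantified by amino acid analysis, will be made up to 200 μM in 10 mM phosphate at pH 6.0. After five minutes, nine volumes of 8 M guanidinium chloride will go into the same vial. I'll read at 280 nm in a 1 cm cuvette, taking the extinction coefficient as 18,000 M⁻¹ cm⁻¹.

Salt and water in the powder would normally make me doubt the concentration, but amino acid analysis counts only the protein.

I do notice a sticky material, heavily loaded, with an optical readout. Self-association can make such a signal understate what is present. Too much greasy peptide similarly cuts the usable counts from a nanopore detector, possibly by sticking in it.

At 200 μM this domain can stall as minute droplets that won't fuse, and look less cloudy than a weaker sample. That could well happen during my five minutes. To mislead me, though, the droplets would have to survive until the reading. The whole vial ends up in 7.2 M denaturant, which dissolves fresh droplets whatever their size, so I'll be measuring absorption by dissolved chains.

Beer's law applies as usual. Tenfold dilution gives 20 μM, so I'll follow the recipe, blank against the same solvent and expect about 0.36.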